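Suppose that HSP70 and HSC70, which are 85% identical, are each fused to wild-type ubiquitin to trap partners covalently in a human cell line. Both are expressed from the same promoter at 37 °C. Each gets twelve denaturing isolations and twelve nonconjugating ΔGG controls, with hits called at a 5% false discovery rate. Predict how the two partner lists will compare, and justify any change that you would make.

Model answer: Too little replication is the usual worry in proteomics, but twelve samples per group is enough to find hundreds of partners.

The weak assumption is that an identical tag affects similar proteins identically. Where a tag also carries a message within the cell, its consequences can depend on its bearer's normal duties, and unequal losses then pass for unequal binding.

Sequence similarity suggests two long lists. In fact, expect several hundred partners for HSP70 and essentially none for HSC70, although the evidence comes from a single cell line. HSC70 helps bring clients to the proteasome, and chains on lysine 48 of its fused ubiquitin probably condemn it together with whatever it traps. The tempting conclusion, that HSC70 is far more selective, would be false.

Both baits and their ΔGG controls should be remade with K48R ubiquitin. Changing HSC70 alone would confound the chaperone with the ubiquitin variant. Verify that each active bait forms a ladder, and exclude hits from a ubiquitin-only control. With K48R, HSP70's list should change little, while HSC70's should reach roughly a thousand or more.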